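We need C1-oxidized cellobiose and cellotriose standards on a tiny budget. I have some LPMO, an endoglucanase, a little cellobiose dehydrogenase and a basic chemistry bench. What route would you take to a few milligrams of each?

I would buy cellobiose and cellotriose and oxidize each separately with your cellobiose dehydrogenase (CDH). That gives cellobionic and cellotrionic acid with no oligomer mixture to separate. Cellobiose is cheap, so practise on that, then spend your money on about 10 mg of cellotriose.

Start with 2 to 5 mM sugar and about 1 µM CDH in 20 mM ammonium acetate, pH 5 to 6, at 30 °C. At 5 mM, 2 mL contains 3.4 mg of cellobiose or 5 mg of cellotriose. Shake with plenty of headspace for 24 to 48 hours, since oxygen is a slow electron acceptor for CDH, and add a little catalase to remove peroxide. Follow the loss of starting sugar by HPAEC or TLC, and give it more time or enzyme if needed. Watch for glucose in the trial, as it reveals contaminating glucosidase.

Remove the protein with a rinsed 10 kDa spin filter and freeze aliquots, or freeze-dry if you need solids. Once conversion is complete, calculate concentration from the starting sugar, because salt and water make the product's weight unreliable. Any remaining lactone opens in alkaline HPAEC eluent.

If the CDH is too weak or scarce, use mild oxidation with iodine and potassium hydroxide in aqueous methanol. It is selective for the reducing end and better for larger amounts, although you must separate the product from iodide salts by precipitation or on graphitized carbon.

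If cellotriose is unaffordable, digest swollen cellulose with your endoglucanase, checking a time course so that you stop while cellotriose remains. Separate the sugars on charcoal and Celite with increasing ethanol steps, then oxidize each fraction. I would save the LPMO, since it gives low yields of mixtures that are harder to purify.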